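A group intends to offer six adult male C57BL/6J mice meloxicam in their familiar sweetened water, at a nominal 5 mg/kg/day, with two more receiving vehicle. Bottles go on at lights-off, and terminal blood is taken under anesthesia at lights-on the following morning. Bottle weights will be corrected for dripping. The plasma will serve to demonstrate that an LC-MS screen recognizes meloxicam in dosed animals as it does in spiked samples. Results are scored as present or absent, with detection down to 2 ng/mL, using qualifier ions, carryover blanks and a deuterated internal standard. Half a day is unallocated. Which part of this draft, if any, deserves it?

The screen registers a peak with the retention time and ion ratios of meloxicam, and the group wants that to show that it recognizes drug that has passed through an animal. This requires the mice to swallow some, enough parent drug to remain at sampling, and the peak to be correctly attributed. It does not require an accurately known dose.

Drinking-water delivery is imprecise, and bottle weights give only approximate intake even after drip correction. However, the sweetened water is familiar and is offered through the dark phase, when mice do most of their drinking, so outright refusal is unlikely. A 25 g mouse would nominally receive about 125 micrograms. Meloxicam is well absorbed and strongly bound to plasma proteins, so that amount should give concentrations on the order of hundreds of ng/mL or more. Even if intake or dissolution fell well short, and the last drink came several hours before lights-on, a half-life of hours should leave levels comfortably above 2 ng/mL. Such variation would matter for a pharmacokinetic or analgesic study, but it is unlikely to change a present-or-absent call. Metabolism likewise lowers the parent concentration without plausibly eliminating it so soon after drinking.

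Attribution is also covered. The vehicle mice show whether plasma or the sweetener produces an interfering peak, the qualifier ions support identity, and the blanks reveal carryover from concentrated samples. The deuterated standard would expose failed extraction or severe ion suppression that might otherwise pass as a negative. Six dosed animals and two controls cannot establish precise error rates, but they suffice for the demonstration intended.

No part of the draft needs the half day, and the group should proceed as planned.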